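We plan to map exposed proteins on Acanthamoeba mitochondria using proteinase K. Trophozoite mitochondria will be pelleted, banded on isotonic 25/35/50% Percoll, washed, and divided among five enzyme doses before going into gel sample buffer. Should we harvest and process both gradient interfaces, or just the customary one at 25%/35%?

When a protocol combines surface digestion with separation by buoyancy, I check which comes first. Cutting a particle loose from lighter companions can make it settle deeper. Acanthamoeba mitochondria exposed to proteinase K before loading drop to 35%/50%, probably because they lose adhering membranes that served as floats, and the customary harvest then misses most of them.

For that to happen, the connecting proteins must already be cut when the tube spins. Your mitochondria meet the enzyme only after leaving the gradient, and are never banded again.

Take just the 25%/35% interface. Collect about 2 mL, add 12 mL of isotonic buffer, pellet at 15,000 g for 10 minutes, and start your dose series.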